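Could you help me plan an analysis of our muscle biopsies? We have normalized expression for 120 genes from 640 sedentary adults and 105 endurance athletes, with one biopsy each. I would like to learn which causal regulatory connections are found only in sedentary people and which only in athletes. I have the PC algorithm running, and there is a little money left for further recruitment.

Keep the sedentary resamples at the full 640 when searching for sedentary-only connections. Bootstrap each cohort at its own size, run PC on every draw, and rank edges by the share of sedentary graphs containing them minus the share of athlete graphs. Comparing just two graphs would mistake many weak common edges for differences, while balancing the cohorts usually gives up too much real signal to fix that.

For athlete-only connections, change the comparator. Fit many sets of 105 sedentary people, sampled without replacement, and subtract each edge's share in those graphs from its athlete bootstrap share. You lose no athlete information, and AUROC is ordinarily at least as good.

Next, generate plausible artificial networks and sample them at 640 and 105. Assess both directions, for adjacencies and arrows, and set thresholds by F1. If false leads are expensive, also test the full-size comparator for the athlete list, as it may give better precision.

Spend the remaining money on athletes. With fewer athletes than genes, both lists will be tentative.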